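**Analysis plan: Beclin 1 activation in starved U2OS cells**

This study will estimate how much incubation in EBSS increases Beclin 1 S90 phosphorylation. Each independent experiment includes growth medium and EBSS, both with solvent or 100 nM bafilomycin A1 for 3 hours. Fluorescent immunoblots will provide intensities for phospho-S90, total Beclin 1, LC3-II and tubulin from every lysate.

Estimate starvation signaling exclusively from solvent-treated samples. With P defined as phospho-S90 divided by total Beclin 1, the primary outcome is P(EBSS)/P(growth medium).

Bafilomycin samples are excluded from this outcome because the exposure itself stimulates S90 phosphorylation in fed cells and could compress the contrast. Report that stimulation separately as P(drug)/P(solvent) in growth medium.

Additional fed cultures will receive 5 mM N-acetylcysteine for 1 hour before drug or solvent. We expect this to prevent the stimulation, implicating reactive oxygen species, but will verify it because the mechanism has little direct support.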